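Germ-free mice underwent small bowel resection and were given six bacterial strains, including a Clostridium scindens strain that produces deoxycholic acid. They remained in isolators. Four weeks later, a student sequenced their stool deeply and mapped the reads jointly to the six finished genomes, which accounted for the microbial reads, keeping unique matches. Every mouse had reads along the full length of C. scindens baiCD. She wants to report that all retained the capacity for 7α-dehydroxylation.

1. When does baiCD detection mislead?

It misleads in disturbed communities of unknown membership, such as stool from short bowel patients. There, baiA, baiB, baiCD, baiF and baiH can all be detected despite almost no secondary bile acids, probably because nonproducers carry related enzymes. Such samples need a call based on baiE, with baiG and baiI as optional support, using diverse references instead of looser thresholds.

2. Could that explain these reads?

No. Every member of this community has a finished genome, and all six competed for each read. A related gene in another strain would map to its own genome, and ambiguous reads were discarded. There is also no unknown producer for the references to miss. These baiCD reads therefore come from a known producer.

3. What should she report?

She should go ahead and state that every mouse retained the genetic capacity. To compare animals, she can divide baiCD fragments by total microbial fragments as usual. Stating how much deoxycholic acid they actually make would require chemical measurement.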